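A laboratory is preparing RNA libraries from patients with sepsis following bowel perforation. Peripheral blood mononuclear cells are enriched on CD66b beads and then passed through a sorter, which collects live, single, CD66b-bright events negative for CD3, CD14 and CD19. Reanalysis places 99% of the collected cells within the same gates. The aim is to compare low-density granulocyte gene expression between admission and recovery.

The planned comparison can go ahead. Had the bead eluate been lysed directly, it might have included CD66b-low CD14⁺ monocytic cells, whose transcripts would then have been credited to granulocytes. Here the sorter accepted only CD66b-bright, CD14-negative singlets, so those cells never reached the collection tube. Extract the RNA, check its quality, and distribute admission and recovery samples evenly across library batches. Test for differential expression with a model that pairs samples by patient. The name low-density granulocytes fits this material, and the expression values need no adjustment for monocytic content.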